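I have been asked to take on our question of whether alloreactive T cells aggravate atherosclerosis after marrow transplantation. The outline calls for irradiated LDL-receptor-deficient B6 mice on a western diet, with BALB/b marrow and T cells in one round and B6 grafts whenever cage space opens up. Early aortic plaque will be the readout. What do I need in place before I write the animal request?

I need a control that differs only in the T cells. Adding them to BALB/b marrow increases plaque, while adding B6 T cells to B6 marrow does nothing detectable. But if BALB/b marrow brings resistance to atherosclerosis with it, or if mismatch or a change of round shifts the baseline, my allogeneic mice could have the cleaner aortas despite that harm.

Since other labs' findings don't line up with one another, I must see the pattern here. That means both donors, each with and without T cells, transplanted together. I'll collect plaque areas, chimerism and lipoprotein fractions. The BALB/b T cells push up total and VLDL cholesterol, so I can't equate more plaque with an assault on the vessel wall.

If my marrow-only groups differ, I'll have found a baseline gap without knowing whether strain or mismatch made it. My main contrast will be within BALB/b, and I'll call it alloreactive only if it exceeds the contrast within B6. I'll request four groups and wait until there are cages for them all.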